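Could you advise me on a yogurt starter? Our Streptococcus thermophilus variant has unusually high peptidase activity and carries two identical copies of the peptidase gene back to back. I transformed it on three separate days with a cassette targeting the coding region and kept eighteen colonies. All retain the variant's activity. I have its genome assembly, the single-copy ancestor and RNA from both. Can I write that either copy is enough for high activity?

Not yet. All eighteen cassettes could be in the same copy. Identical targets can give very uneven recovery, and the copy supplying most of your enzyme may be the one you have never disrupted. Step 3 below matters most.

1. Read the assembly around both copies. The first probably retains its ancestral upstream region. At the junction before the second, look for a strongly transcribed gene pointing the same way with no terminator between them.

2. Measure transcript against the ancestor. Dosage predicts roughly double. A far larger increase warns that the copies may behave differently.

3. Map all eighteen insertions. Use a reverse primer beyond the insertion site with a forward primer outside the duplication for copy one, and with a junction-spanning primer for copy two. The cassette lengthens the corresponding product. Confirm that the duplication is retained. Simply detecting one intact and one interrupted gene does not tell you which is which.

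4. Count independent clones, aiming for about twelve. Colonies from one culture may be siblings, so you need more transformations. If a copy has no hits among n, its share q has a 95% upper bound of 1 − 0.05^(1/n), which is 22% for twelve. A 95% chance of recovering it takes ln(0.05)/ln(1 − q) clones, or 299 if q is 1%. It could also be zero.

5. Compare both mutants directly if you get them. Otherwise, try a homology arm specific to the missing copy's position. This is sensible but unproven, so map those clones too.

6. Meanwhile, build reporters with no promoter, the native promoter, and the junction plus that promoter. Compare growth as well as signal, since reporter burden can distort the ratio.

Excess transcript and a stronger junction reporter would implicate copy two, although only its disruption can show that it is required. Failure to obtain that mutant would not establish lethality.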